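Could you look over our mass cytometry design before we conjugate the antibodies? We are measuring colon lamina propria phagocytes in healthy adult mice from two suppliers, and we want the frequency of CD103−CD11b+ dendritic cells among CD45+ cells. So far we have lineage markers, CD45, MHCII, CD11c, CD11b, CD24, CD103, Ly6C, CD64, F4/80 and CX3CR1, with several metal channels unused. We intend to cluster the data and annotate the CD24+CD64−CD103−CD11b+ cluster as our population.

Annotating that cluster as it stands would label macrophages as dendritic cells (DCs). Atypical colonic macrophages share its markers and lack CD64, F4/80, CX3CR1 and even CD88, so clustering on your current list cannot be trusted to separate them. Metal tags do not change this.

Here is what I would do.

1. Assign two free channels to CD14 and CD26. Expect something like 30% of the population to be CD14+, including both the macrophages and real DCs, which is why rejecting everything CD14+ also fails.
2. View the cluster on a CD14 versus CD26 plot. Anchor the thresholds with staining controls, CD103+ DCs (CD14−CD26+) and conventional macrophages (CD14+CD26−).
3. Call CD14−CD26+ events conventional DCs, CD14+CD26+ events colon-specific DCs, and CD14+CD26− events atypical macrophages.
4. In each mouse, add the two DC groups and divide by live CD45+ events. Take identical colon regions from both suppliers' animals.

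The supporting evidence comes from a single laboratory. To verify the labels, sort matching populations by fluorescence and confirm that the CD14+CD26− cells engulf zymosan much more readily.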